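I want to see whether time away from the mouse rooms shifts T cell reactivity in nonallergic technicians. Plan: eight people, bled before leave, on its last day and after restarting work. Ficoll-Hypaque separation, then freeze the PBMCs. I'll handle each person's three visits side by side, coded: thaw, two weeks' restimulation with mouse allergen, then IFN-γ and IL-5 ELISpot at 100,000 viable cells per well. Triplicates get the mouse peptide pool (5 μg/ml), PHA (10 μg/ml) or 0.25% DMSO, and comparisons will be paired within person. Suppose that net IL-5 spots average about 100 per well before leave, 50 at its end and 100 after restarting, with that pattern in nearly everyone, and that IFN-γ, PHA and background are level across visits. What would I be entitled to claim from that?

Two weeks of allergen restimulation changes which cells are present, so the spot counts describe an expanded population. For culture alone to create this result, however, it would have to halve IL-5 selectively in the middle sample of nearly every person. With visits coded and handled side by side, random differences in outgrowth have no reason to follow that pattern. Culture could enlarge or compress a difference, but a consistent dip implies that something already differed in the cells put in.

Freezing is another candidate, since the visits have different storage times. Storage damage should produce a trend with sample age, though, rather than a fall and recovery. Poor processing of the middle samples would probably also affect IFN-γ or PHA responses. PHA can saturate, but the steady peptide-specific IFN-γ response argues against a general loss of T cell or antigen-presenting function.

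Leave also changes sleep, stress and surroundings. These are not separately controlled, but withdrawal and return of the antigen more simply explain a reversible change in its recall response with PHA unchanged.

The supported claim is that, in these nonallergic technicians, time away from the mouse rooms was associated with a reversible fall of about half in mouse-specific IL-5 reactivity, measured after two weeks' expansion, with no detectable change in IFN-γ. This is consistent with ongoing exposure sustaining that response. It does not establish that circulating specific cells halved in number, or that allergy risk changed.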